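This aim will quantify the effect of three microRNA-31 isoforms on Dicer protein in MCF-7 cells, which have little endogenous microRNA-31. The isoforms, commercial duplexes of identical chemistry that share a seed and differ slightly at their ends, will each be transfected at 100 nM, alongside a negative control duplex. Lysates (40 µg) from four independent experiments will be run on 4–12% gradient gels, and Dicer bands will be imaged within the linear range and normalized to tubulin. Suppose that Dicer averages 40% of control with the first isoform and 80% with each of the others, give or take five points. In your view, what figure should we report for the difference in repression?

Each duplex must first enter the transfection complexes, reach the cells and escape from endosomes. Much is lost along the way, but those losses depend mainly on charge, size and chemistry, which are almost identical here. At 100 nM, where the response is usually flattening, explaining 60% versus 20% repression would probably require a severalfold delivery difference recurring across four experiments. That is unlikely.

Next, one strand is retained in Argonaute and the other discarded. Altered ends can change that choice, as well as target pairing, but these effects belong to the activity of the duplexes being compared. They limit claims about mechanism without invalidating the measurement.

Finally, Dicer from untransfected cells and protein made before transfection remain in the lysate, and some of this large protein may fail to transfer. Residual Dicer could modestly compress the difference, while proportional transfer losses cancel against the control.

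The figure to report is a difference of 40 percentage points, with 60% repression for the first isoform and 20% for each of the others. If five points is each mean's uncertainty, the difference carries roughly seven. This amounts to half as much Dicer remaining, or about threefold greater repression, although that last ratio is less precise and applies to this dose and harvest time.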